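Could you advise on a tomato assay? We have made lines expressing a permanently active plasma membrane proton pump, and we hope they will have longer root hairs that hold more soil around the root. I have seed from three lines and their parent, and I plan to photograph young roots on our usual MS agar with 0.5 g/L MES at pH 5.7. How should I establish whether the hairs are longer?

Sow every line on 10 mM MES as well as your usual plates, matching starting pH, potassium and age at imaging. Your recipe buffers weakly, so strongly pumping roots may acidify it enough to stunt their own hairs, making a promising line look worse than its parent. Subtract the parent's mean length from each line's on both media, and test whether that difference depends on buffer. A shortfall that closes or flips suggests acidification. This concentration comes from Arabidopsis, so check that your parent tomato grows normally on it.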